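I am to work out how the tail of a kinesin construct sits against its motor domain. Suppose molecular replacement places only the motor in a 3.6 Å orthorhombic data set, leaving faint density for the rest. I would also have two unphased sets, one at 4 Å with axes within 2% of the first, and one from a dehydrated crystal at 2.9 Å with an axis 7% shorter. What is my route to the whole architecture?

I will average across crystals with the 4 Å set first, and test that choice. The 2.9 Å set is tempting, but in at least one cubic two-domain protein with weak selenomethionine phases, a close cell improves the map while a sharper, shrunken one reportedly leaves it unreadable. My lattice and phase source differ, so that is only grounds for checking.

I need the close set to be non-isomorphous, and I will inspect its multiplicity and outer-shell I/σ. Using one mask covering the motor and likely tail, I will run the same protocol with the close partner, the dehydrated partner and no partner. I will judge connectivity in the tail, since model bias will flatter the motor.

If neither partner helps, I will review indexing, mask and the starting solution before blaming tail movement. Otherwise I will keep the better map. If it comes from the close cell, I will search the 2.9 Å data with motor and tail densities separately, and build there once combined phases make both readable.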